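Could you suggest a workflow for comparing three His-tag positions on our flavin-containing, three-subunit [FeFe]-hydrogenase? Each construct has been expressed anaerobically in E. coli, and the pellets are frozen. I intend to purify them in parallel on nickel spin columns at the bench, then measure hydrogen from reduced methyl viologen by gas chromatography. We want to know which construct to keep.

Parallel preparations usually begin with a detergent cocktail, but that can yield purified complex with tens of times less activity, making every construct look poor. Sonicate each pellet on ice in buffer containing 1 mm-scale reductant, specifically 1 mM DTT, and 2 mM FMN. Saturate buffers with nitrogen and flush samples with argon, which can control oxygen well enough at the bench. This advice rests on one enzyme, so if you need detergent, first compare both methods on a split pellet with matched additives. Also try buffers with and without fresh dithionite, if your resin allows, because some hydrogenases reportedly decay faster without it.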